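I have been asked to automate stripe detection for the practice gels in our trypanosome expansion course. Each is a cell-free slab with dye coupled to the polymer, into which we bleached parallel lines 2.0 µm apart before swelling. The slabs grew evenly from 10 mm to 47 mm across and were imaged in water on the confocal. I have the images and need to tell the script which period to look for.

Can I just multiply? That fails for cellular structures, which can expand differently from their gel. The *T. brucei* corset reaches about 300 nm, apparently sixfold, while gel, cell length and axonemes suggest about 4.7-fold. For such an array I would search broadly before narrowing anything. But these slabs contain no cells, and the lines are marks in the very polymer whose swelling we measured. The gel factor therefore applies. I will centre the window on 2.0 × 4.7 = 9.4 µm and run the script.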